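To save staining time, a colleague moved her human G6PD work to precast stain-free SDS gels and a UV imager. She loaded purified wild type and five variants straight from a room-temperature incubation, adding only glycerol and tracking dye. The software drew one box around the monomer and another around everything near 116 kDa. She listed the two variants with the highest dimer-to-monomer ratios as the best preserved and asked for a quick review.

Those two may be her most damaged proteins. Under this treatment, active enzyme runs mostly as monomer, roughly 70%, while loss of structural NADP+ binding leaves a faulty dimer that holds together and lags behind.

She should split the upper box into top, middle and bottom bands, then express each background-corrected band as a share of those three plus monomer. A larger top share with less monomer than wild type suggests dysfunction. Not every lab finds this, so she should establish her imager's baseline with wild type and inactive K403Q, then check activity and size-exclusion profiles.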